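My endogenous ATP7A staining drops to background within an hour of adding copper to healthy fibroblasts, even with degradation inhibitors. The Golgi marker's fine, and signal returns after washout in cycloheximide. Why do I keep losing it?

You're most likely watching normal ATP7A trafficking. Copper sends it from the trans-Golgi network to small vesicles and the plasma membrane, and a modest amount of endogenous protein spread across a large, flat fibroblast easily falls below detection. Recovery in cycloheximide says that the existing protein is coming back, which, together with your inhibitor result, argues strongly against degradation.

There are three explanations worth separating.

- Dilution is much the likeliest. Collect z-stacks with a high-NA objective and a longer exposure, and compare background-subtracted signal across whole cells, since a Golgi mask will miss it. A brighter secondary or tyramide amplification can help, with ATP7A knockdown or Menkes cells defining true background.
- Your processing may extract the dispersed pool more readily. Compare your usual method with 4% PFA for 15 minutes followed by 0.05 to 0.1% saponin, kept in all antibody steps. If peripheral staining appears, switch to that.
- The epitope may be masked by copper binding or phosphorylation, particularly if the antibody targets the N-terminal metal-binding region or the C-terminal tail. Try one against a different region. If it shows ATP7A still in the Golgi after copper, masking is your answer.

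For the next run, I'd fix at 0, 10, 20, 30 and 60 minutes, using your usual copper dose and one about fivefold lower. Catching peripheral puncta as the Golgi fades would show the redistribution directly. Pretreating overnight with 50 to 200 µM bathocuproine disulfonate, then washing it out, gives a tighter starting signal.

Blot parallel wells at 0 and 60 minutes, where I'd expect an unchanged band near 180 kDa. Avoid boiling the samples, because ATP7A can aggregate. If imaging stays too faint, surface biotinylation should show a rise with copper, and a tagged construct at low expression lets you follow the movement.

If your aim is a trafficking assay, Golgi emptying and refilling is already a useful readout once you've confirmed that total protein holds steady.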